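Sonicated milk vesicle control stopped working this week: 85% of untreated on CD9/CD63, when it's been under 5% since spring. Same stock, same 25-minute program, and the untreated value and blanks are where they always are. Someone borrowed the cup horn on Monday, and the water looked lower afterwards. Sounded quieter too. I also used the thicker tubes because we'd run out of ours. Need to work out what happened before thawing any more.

Most likely the sample got too little acoustic energy, leaving intact vesicles or fragments that still carry both markers. Low water and thicker tubes both reduce energy transfer, and the quieter sound points to the water level or a changed amplitude. Normal untreated and blank values suggest the stock and assay are fine.

Before thawing anything, I'll refill the cup to its usual level, check amplitude, pulse settings and tube height, and borrow some of the original tubes. Then I'll run water only, comparing the sound and wattage with earlier runs. Foil in the cup should pit within about a minute. If it stays quiet or the foil is untouched, I'll switch off and have the horn connection and converter checked.

Once that passes, one aliquot will cover four conditions: untreated, sonicated in original tubes, sonicated in thick tubes, and 1% Triton X-100 for 30 minutes, with matched volumes and the bath kept cold. If both tube types drop below 5%, it was the horn setup. If only the originals do, the tubes matter. If only Triton works, the sonicator needs attention, and Triton can stand in once I've checked the antibodies tolerate it. I won't substitute Tween-20, which can raise the signal, probably by splitting vesicles into more detectable pieces.

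I should also mark the water line and tape the settings to the unit before anyone borrows it again.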